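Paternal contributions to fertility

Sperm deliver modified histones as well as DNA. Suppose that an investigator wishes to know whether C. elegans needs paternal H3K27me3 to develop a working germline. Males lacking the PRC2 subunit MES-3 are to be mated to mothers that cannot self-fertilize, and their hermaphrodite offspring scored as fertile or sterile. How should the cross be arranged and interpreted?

Choosing mothers for convenience can leave fertile offspring uninterpretable. With mes-3/+; fem-2(ts) mothers, homozygous mes-3 fathers sire mostly sterile hermaphrodites, heterozygotes included, and both maternal mutations are reported to be necessary. Maintain mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C, transfer L4 hermaphrodites to 24 °C, and mate their feminized, GFP-positive daughters to first-generation homozygous males or heterozygous controls grown at 15 °C. Rear the broods at 15 °C and compare fathers within each offspring genotype. Include this cross as a positive control before attributing fertility in any other design to zygotic rescue.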